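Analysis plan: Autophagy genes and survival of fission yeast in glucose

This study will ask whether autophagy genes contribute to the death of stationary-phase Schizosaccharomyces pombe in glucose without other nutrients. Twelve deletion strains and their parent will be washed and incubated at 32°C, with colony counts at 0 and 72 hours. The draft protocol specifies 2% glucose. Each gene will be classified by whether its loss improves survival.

Every strain should be scored at the lowest fully lethal glucose concentration as well as at 2%. In stationary budding yeast BY4741, 2% can conceal about three logs of protection that is evident at 10 mM, despite similar wild-type killing. Fission yeast may share that behaviour.

The parent will first be exposed to 0, 2, 4, 6, 8, 10 and 110 mM glucose. If killing plateaus with counts above the detection limit, the first concentration on the plateau will become the low dose. If killing is still increasing beyond 10 mM, intermediate concentrations will be added.

The endpoint will be P = log10(mutant survival / parent survival) at matched glucose, where survival is final over initial CFU. We will report P at each dose and their difference, with confidence intervals.

If low-dose supernatants are depleted of glucose, apparent rescue will be reassessed with glucose maintained. If the doses agree closely, each gene will receive one classification. If a deletion protects only at the low dose while glucose remains, we will classify that gene as contributing to death at that dose.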